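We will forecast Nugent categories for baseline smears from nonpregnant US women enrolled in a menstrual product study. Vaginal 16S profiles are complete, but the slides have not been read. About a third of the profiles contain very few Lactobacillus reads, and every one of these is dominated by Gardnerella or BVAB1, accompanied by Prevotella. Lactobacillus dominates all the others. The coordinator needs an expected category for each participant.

The usual approach converts taxa to morphotypes and sums their points, which tends to overpredict when Enterococcus or Staphylococcus dominates. Such communities most often score 0–3 despite an arithmetic prediction of 4–6. Here, however, every Lactobacillus-poor profile is dominated by Gardnerella or BVAB1, whose morphotypes the scale does count. We will therefore use the ordinary conversion. Lactobacillus-dominated samples will be forecast as 0–3. The remainder will be forecast as 7–10, because scarce lactobacilli and abundant small or curved rods both add points. Routine blinded reading will supply the final scores.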